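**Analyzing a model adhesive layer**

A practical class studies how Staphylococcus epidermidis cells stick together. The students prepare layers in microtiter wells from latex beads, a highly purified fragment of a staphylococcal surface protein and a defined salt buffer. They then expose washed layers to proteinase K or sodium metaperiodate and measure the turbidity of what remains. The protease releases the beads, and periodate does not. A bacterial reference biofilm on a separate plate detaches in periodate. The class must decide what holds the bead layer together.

Resistance to periodate can conceal a structural polysaccharide only if the sample could contain one. Living S. epidermidis often makes poly-N-acetylglucosamine (PNAG), and biofilms that depend on it can survive periodate, probably because oxidation opens the sugar rings without dividing the chain. Such biofilms may also fall apart in protease, since one matrix can need both components. A responsive reference does not guard against this error.

For cultured biofilms, PNAG dependence is therefore tested directly with the cleaving enzyme dispersin B. Experience is mixed, and some laboratories find all their biofilms periodate-sensitive. When you work with cultures, run the two reagents side by side to learn how yours behave.

The class's layers were assembled from latex, purified protein and salts. No PNAG was added, and no cells were present to make it. The customary comparison is sufficient, and it proceeds as follows.

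1. Wash replicate layers gently, and confirm that their signal is well above that of empty wells.
2. Incubate one set for two hours at 37°C with 100 µg/ml proteinase K in 20 mM Tris, 100 mM NaCl, pH 7.5.
3. Incubate another set for the same time and at the same temperature with 10 mM sodium metaperiodate in 50 mM acetate, pH 4.5.
4. Give two further sets the respective buffers alone. Check that these layers stay attached, because a change of pH or salt can itself loosen protein contacts.
5. Rinse all wells identically, read them and subtract the blank.
6. Express removal as 100 × (1 − treated/control), and compare it with the spread among replicates.

Clear removal by protease, with none by periodate, can be taken at face value. The layer is held together by protein, and a dispersin B treatment would add nothing. This conclusion applies to the bead model and does not establish what a living strain requires.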